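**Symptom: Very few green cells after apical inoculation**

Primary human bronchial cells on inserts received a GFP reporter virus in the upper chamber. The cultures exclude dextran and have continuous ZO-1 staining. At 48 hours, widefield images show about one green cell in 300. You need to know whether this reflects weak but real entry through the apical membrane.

A sealed monolayer can carry unpolarized cells on its surface, where they meet the inoculum first. Dextran and junction checks miss them, and counting the uppermost layer favors them.

Collect confocal stacks with nuclei, ZO-1 and E-cadherin stained. Inspect every positive in XZ and YZ. Tally cells sharing their neighbors' junctional belt separately from cells above it, and divide integrated positives by all integrated cells.

Epithelia also expel infected cells. Before dismissing overlying positives, compare overlying cell numbers on unexposed inserts, image earlier times and search apical washes for shed positives.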